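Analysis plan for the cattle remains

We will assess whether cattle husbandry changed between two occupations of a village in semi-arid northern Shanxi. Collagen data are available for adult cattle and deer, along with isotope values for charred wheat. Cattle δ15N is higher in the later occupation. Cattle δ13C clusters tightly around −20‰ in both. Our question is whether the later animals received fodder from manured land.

A nitrogen rise needs adjusting for wild C4 forage when it comes with greater C4 intake. In this region, wild C4 herbs can exceed C3 herbs in δ15N by about 2.3‰, or 1–5‰ by species, although the evidence is mixed and needs checking against local plants. That offset, multiplied by the change in C4 fraction, would then be subtracted. Here δ13C is unchanged and indicates an essentially C3 diet throughout. The term is zero, so we will compare the occupations directly.

We will estimate the difference in mean cattle δ15N with a Welch 95% confidence interval. We will make the same comparison for deer to detect any environmental shift in the baseline, and for wheat to see whether the crops themselves became enriched.

A rise in cattle and wheat alongside stable deer values will be reported as consistent with manured fodder. A similar rise in deer will favour an environmental cause such as increasing aridity. Dung-enriched pasture and physiological stress will be considered as alternatives.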